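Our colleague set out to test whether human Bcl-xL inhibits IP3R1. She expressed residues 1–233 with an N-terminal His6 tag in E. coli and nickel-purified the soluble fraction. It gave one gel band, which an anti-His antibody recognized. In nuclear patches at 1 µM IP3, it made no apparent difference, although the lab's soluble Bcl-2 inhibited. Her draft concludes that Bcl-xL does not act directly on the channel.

**Review:** She chose the right construct, but nothing yet shows that the purified molecules reach residue 233. Soluble Bcl-xL can lose part of its C-terminal anchor in bacteria. The clipped product keeps its tag and migrates much like intact protein, so it would pass both checks.

Bcl-2 shows that the patches can respond, but it inhibits without an anchor. Bcl-xL appears not to, although the supporting data are sparse.

She should first measure the intact mass and compare it with the calculated value, including the tag. If the tail is missing, she should remake the protein from inclusion bodies or by cell-free synthesis with nanodiscs.

She should then test 8–500 nM on dye-filled liposomes with 100 nM Bax and 20 nM Bim, dividing each release value by that without Bcl-xL. Half-inhibition should fall around 20 nM. A folding measurement would not do, because tailless protein also folds.

With a validated batch, she can repeat the patches at 0.1, 0.3 and 1 µM beside vehicle, Bcl-2 and a deliberate truncation. The conclusion should wait until then.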